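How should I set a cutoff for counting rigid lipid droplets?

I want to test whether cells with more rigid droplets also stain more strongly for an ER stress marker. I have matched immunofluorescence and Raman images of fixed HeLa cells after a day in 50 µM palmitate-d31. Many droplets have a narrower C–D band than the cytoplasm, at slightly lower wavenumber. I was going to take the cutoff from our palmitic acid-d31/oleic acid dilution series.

That narrow, downshifted band signals ordered chains, which your dilution series is unlikely to match at any ratio. A cutoff taken from it could misclassify the very droplets you want.

Record dried DOPC/DPPC-d62 standards spanning ratios of 0–8, then fit each droplet with the interpolated series plus background and a sloping baseline. Ordered droplets should land near 0, essentially pure DPPC-d62, and cytoplasm around 2–4. Use replicates to place your cutoff between them. Count droplets peaking below pure DPPC-d62 as ordered but off scale. Call the result "ordered fraction," since rigidity itself goes unmeasured.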